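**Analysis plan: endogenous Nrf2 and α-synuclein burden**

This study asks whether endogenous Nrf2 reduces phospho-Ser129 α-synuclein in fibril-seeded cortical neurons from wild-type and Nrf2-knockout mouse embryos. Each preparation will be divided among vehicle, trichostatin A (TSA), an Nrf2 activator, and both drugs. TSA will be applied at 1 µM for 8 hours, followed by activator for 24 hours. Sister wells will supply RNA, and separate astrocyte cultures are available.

**Activator selection.** We will fix the activator before examining aggregates. Defaulting to tBHQ risks a false negative, because it can induce Nrf2 targets after TSA without lowering α-synuclein, possibly through its own oxidative stress.

Following 8-hour exposures to 5, 50 and 250 nM CDDO-TFEA or 1, 10 and 50 µM tBHQ, we will plot Jun induction in astrocyte-free neurons against Srxn1 induction in astrocytes. Astrocytes supply the activation axis because untreated neurons repress Nrf2. Comparing at equal Srxn1, we will select an effective dose that leaves Jun and 24–48-hour survival at vehicle levels. We anticipate selecting 250 nM CDDO-TFEA.

**Primary analysis.** We will compare phospho-Ser129 signal across arms, treating preparations as replicates. Attribution to Nrf2 requires a reduction confined to the combination in wild-type cells, accompanied by increased Nrf2, Hmox1 and Nqo1 mRNA.

**Interpretation.** Unchanged burden with elevated Jun will be classed as inconclusive and repeated with another activator. Any reduction will be reported as lower burden in culture, with no claim about degradation rate or intact animals.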